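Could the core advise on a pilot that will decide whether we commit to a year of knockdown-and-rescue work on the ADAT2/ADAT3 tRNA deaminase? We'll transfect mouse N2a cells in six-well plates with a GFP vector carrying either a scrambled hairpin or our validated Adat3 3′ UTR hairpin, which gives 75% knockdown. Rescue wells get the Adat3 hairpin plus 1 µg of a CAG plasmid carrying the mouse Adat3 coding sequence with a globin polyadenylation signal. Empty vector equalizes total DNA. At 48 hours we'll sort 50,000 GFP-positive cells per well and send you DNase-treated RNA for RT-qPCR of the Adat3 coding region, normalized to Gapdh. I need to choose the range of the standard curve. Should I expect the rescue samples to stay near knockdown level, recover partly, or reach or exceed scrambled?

The first thing to settle is whether your hairpin can attack the rescue transcript. It targets the Adat3 3′ UTR, and the plasmid carries the coding sequence followed by a globin polyadenylation signal, so the target is absent. Your coding-region assay will therefore see the remaining endogenous message, about a quarter of scrambled, plus everything the plasmid makes.

Could the sorted cells have missed the rescue plasmid? GFP reports only the hairpin vector, but plasmids mixed in one transfection mostly enter the same cells, and N2a cells transfect well. A minority lacking the rescue construct would barely affect a pooled measurement. Promoter competition could trim expression, but 1 µg is a substantial dose for one well, and 48 hours is too early for much loss through silencing or dilution.

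I also wonder about ADAT2, since excess ADAT3 may be unstable or inactive without its partner. That could limit protein levels or restored tRNA editing, but it would not cap the mRNA you are measuring. Nor is Gapdh likely to shift enough to change the direction of the result.

That leaves the relative output of the two sources. The plasmid needs to supply only three quarters of the normal amount to match scrambled. You are putting many copies of a very strong promoter against an endogenous enzyme gene that is typically expressed modestly, so a large overshoot is the natural outcome. Plasmid surviving DNase could inflate it further, because your primers will amplify that template too.

Expect the rescue samples to exceed scrambled, probably by tens to hundreds of times. I am very confident of the direction and much less so of the size. I would run a tenfold dilution series from about 0.01 to 10,000 times the scrambled level, and include no-RT controls for the rescue samples to confirm that the excess signal comes from RNA.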